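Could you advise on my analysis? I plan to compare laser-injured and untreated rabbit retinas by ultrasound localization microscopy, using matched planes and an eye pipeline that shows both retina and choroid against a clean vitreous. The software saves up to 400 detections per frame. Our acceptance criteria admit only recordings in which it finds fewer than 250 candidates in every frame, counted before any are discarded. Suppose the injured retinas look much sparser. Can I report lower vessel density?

Yes. A detection cap can erase a vascular layer when it discards candidates, as happens to the rabbit retina in PALA capped at 200, and an expected bubble count can't exclude that. Your figure, however, is the same pipeline's full count in every frame. It never reaches 400, so nothing is cut, and an uncapped rerun would give the identical map.

Injured rabbit retina can truly have low vessel density. Keep your settings, measure matched regions in both groups, and report the difference with its variation between animals.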